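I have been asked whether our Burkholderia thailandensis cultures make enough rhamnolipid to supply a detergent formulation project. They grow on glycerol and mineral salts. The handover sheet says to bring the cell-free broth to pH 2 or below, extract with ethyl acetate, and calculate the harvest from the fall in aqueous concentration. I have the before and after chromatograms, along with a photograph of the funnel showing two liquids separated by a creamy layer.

The creamy layer matters, because it is probably protein holding product that our calculation counts as harvested. Nearly everything can leave the water while only half reaches the solvent. Too much acid can thicken this interphase, as can too little, so I will aim for pH 3. That value rests on limited evidence from another species, so I will also try pH 2, 4 and 5, running all four in triplicate. Using HPLC, I will calculate recovery as organic concentration times measured organic volume, divided by starting mass, then choose the pH with the best recovery and least interphase.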